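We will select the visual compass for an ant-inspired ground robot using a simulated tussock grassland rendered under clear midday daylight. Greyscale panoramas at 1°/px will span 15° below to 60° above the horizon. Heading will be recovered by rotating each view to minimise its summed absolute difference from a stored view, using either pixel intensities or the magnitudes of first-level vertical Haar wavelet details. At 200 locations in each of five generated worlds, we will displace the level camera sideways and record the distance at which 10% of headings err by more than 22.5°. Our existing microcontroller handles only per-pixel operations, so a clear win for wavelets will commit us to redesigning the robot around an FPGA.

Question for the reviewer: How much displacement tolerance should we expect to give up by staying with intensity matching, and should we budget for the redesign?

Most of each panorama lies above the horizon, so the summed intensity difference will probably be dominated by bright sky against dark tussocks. Which tussocks will supply most of that signal? The nearest ones cover the most sky, and they also move most when the camera steps sideways. A 10 cm step shifts one half a metre ahead by about 11°, so the best match risks following it away from the true heading. Wavelet details reduce smooth sky to almost zero and avoid those large areas of mismatch. They could therefore win merely through their handling of the sky.

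That benefit should not need an FPGA. Thresholding the sky and setting it to zero, while keeping all other intensities, works one pixel at a time and brings the background closer to the dark vegetation. I would expect to give up little or no tolerance after that change, although only the simulation can establish the margin.

Apply it to both stored and current views, checking on sample images that the threshold leaves sunlit ground intact, and run it beside your two planned encodings. Keep the redesign out of the budget unless wavelets clearly outperform this adjusted version.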